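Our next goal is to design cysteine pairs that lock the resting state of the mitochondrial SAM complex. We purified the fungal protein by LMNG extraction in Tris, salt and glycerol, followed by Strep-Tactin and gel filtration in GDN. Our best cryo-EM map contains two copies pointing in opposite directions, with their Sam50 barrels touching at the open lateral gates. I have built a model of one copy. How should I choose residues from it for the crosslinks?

Obtain a structure of the unpaired complex before choosing residues. SAM has one orientation in the outer membrane, so your inverted copies very likely joined in detergent. Their contact may hold the gates open, and crosslinks based on that geometry could trap the wrong state. Masking one copy cannot undo the contact.

1. Start again from membranes, since arginine, the additive to try, is not known to separate established dimers.
2. Put 200 mM arginine in the extraction buffer before the LMNG, and maintain it through the Strep-Tactin wash and elution. Recheck each buffer's pH and work cold.
3. Perform gel filtration in your usual GDN buffer without arginine.
4. Compare the concentrated product with an untreated preparation on blue-native PAGE. Look for a shift toward the faster, single-copy band, and verify the subunits by SDS-PAGE.
5. Collect new images, exclude the remaining pairs, and rebuild the gate.

Then select residues that face each other in that model, with β-carbons roughly 4 Å apart for disulfides. Test crosslink formation in isolated mitochondria before calling the conformation a resting state.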